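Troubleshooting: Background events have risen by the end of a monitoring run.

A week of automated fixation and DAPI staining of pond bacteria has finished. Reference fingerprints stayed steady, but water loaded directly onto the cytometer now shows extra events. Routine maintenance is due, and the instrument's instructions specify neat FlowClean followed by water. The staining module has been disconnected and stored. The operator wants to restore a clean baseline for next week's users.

Diluting the cleaner here would leave the cytometer with a weaker maintenance clean than its instructions require.

Dilution matters when FlowClean is used between samples in a shared syringe and chambers where cells are fixed and stained. With only two water rinses, neat or 10% cleaner can distort the next DAPI fingerprint, probably because droplets remain during incubation. That job calls for a 1% solution in ultrapure water.

In this case, the staining module is disconnected and the run is over. The cleaner passes through the cytometer alone, so it cannot be left in a chamber where cells are about to incubate. Proceed with normal maintenance.

1. Run FlowClean at full strength for the time the instrument's instructions specify.
2. Complete the prescribed water flush.
3. Measure fresh ultrapure water at the usual settings and compare its event rate with your normal baseline.
4. Run the usual quality control before releasing the instrument.

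If the background stays high, check the water, sheath fluid and filters according to the manufacturer's guidance.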